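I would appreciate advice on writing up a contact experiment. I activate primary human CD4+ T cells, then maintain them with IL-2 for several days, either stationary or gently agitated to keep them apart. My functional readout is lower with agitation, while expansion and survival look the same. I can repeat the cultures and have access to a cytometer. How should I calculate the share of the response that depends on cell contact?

Calling the whole decrease contact dependent could credit contact with an effect of reduced activation. Agitated cells can lose surface CD25 and ICAM-1 in spite of earlier stimulation and supplemental IL-2, and equal expansion does not exclude this. Support is limited and differs among labs, so test it directly.

1. Divide one activated pool per donor between stationary and agitated plates, keeping format, volume and density constant.

2. Measure both proteins when you divide the pool, about two days later and whenever you take your readout. Record brightness over all viable single cells, because percent positive can miss a downward shift.

3. Work out d = log2(agitated brightness / stationary brightness) per donor and protein. Anticipate negative values, and let a pilot's mean and spread determine donor numbers.

4. Verify that agitation actually disperses clusters while survival stays unchanged.

If d is negative, this design cannot supply the share you want. Present a combined effect of movement, contact and activation, and seek independent evidence by blocking LFA-1 without agitation.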